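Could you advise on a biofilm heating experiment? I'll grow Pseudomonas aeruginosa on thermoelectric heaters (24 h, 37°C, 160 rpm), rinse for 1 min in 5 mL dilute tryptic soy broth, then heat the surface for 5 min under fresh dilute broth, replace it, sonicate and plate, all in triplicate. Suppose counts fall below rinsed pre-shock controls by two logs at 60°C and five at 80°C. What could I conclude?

Your controls have already been rinsed, so loss of loosely attached cells at that step is accounted for. The heated samples additionally get five minutes in dilute broth and one liquid exchange, and it is reasonable to ask whether that alone could lower the counts.

To explain even the 60°C result, this handling would have to remove or kill 99% of the cells that withstood the rinse. Dilute tryptic soy broth is harmless to P. aeruginosa, and a biofilm grown for a day with shaking should mostly stay attached through a short soak and a gentle exchange. As a rough estimate, you might lose a few tenths of a log, which is small beside two or five logs. Both temperatures also receive identical handling, so it cannot account for the thousandfold difference between them. Heat readily explains both results, since these temperatures damage the organism's proteins and membranes within minutes.

Provided the triplicates agree reasonably and the 80°C counts are above your detection limit, you can conclude that five minutes of surface heating reduces the culturable biofilm population in a strongly temperature-dependent way. The reduction is about 99% at 60°C and 99.999% at 80°C, leaving roughly one cell in a hundred and one in a hundred thousand recoverable from the surface. Heating is responsible for essentially all of that effect, and 80°C is about three logs more effective than 60°C.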